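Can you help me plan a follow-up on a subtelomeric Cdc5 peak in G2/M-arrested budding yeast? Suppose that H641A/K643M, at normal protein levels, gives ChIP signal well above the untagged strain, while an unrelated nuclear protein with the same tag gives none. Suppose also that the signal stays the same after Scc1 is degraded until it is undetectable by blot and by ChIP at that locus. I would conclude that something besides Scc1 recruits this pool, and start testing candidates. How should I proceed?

On those suppositions your reading is right, and the Scc1 depletion is what decides it.

Leftover H641A/K643M signal is misleading at ordinary cohesin sites, where this allele keeps about 50–70% of the enrichment even though recruitment depends almost entirely on docking to Scc1. But signal that came from continued binding to Scc1 would fall when Scc1 was removed. Yours would be unchanged, so you do not need a stronger Cdc5 allele to establish a separate route.

I would go about the search as follows.

1. Fix your baseline. Express each ChIP as a percentage of input and subtract the untagged value. Present the Scc1-present and Scc1-depleted samples together, with the blot and Scc1 ChIP that document removal.
2. Word the conclusion as "Scc1-independent recruitment at this locus." That identifies what the pool can do without, and leaves the identity of the recruiter and the Cdc5 surface it binds as the next questions.
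3. Map the peak with additional primer pairs. Check that each amplifies a unique product, since subtelomeres contain repeated DNA.
4. Shortlist proteins that occupy the same interval in G2/M, giving priority to any that are known to associate with Cdc5.
5. Remove the candidates one at a time, using deletions for nonessential genes and conditional depletion for essential ones. Keep the Cdc5 allele and tag the same as in your baseline.
6. Repeat the ChIP-qPCR in three independent cultures per strain. Confirm the arrest and Cdc5 abundance each time, because a change in either could mimic lost recruitment.
7. Restore any candidate whose removal lowers the signal, and check that the peak returns. Then test for association with Cdc5 by co-immunoprecipitation from nuclease-treated extract.

Treat this pool as recruited separately from Scc1, and start the candidate tests with the Cdc5 allele you already planned to use.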